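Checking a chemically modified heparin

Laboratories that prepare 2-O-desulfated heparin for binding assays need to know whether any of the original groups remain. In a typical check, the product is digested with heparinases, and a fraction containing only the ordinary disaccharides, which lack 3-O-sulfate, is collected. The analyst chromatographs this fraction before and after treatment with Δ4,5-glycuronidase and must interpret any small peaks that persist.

Persistence is ambiguous for 3-O-sulfated tetrasaccharides, which this enzyme often leaves intact even without a terminal 2-O-sulfate. This fraction contains ordinary disaccharides, so the conventional interpretation applies. Digest to completion, confirming that susceptible standards disappear, including those without 6-O-sulfate. Then compare treated and untreated traces at 232 nm. Peaks that vanish had a free 2-OH, whereas disaccharides that persist retain their 2-O-sulfate. Identify the survivors by retention against standards and report them as residual 2-O-sulfation in this fraction. No additional enzyme test is needed.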